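Cell biologists naturally assume that blocking the end of a pathway leaves its beginning alone. But bafilomycin, which halts the final step of cellular recycling so that turnover can be measured, also raises an initiation signal, probably through oxidative stress. The controls are already stimulated.

Physiologists may likewise expect an anaesthetic merely to keep an animal still. Urethane, by an unknown mechanism, slows the spontaneous oscillation of a degenerating mouse retina. In each case, something given to all subjects for measurement's sake displaces the baseline.

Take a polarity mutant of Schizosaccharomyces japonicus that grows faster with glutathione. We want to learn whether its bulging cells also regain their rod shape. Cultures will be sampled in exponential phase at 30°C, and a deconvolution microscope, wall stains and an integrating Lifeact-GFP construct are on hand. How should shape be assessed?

The construct would be the shared addition here, and shape the displaced baseline. Neither example predicts the direction, but in the related S. pombe, sparse evidence indicates that Lifeact can partly correct a mutant's shape. The same might happen here, making an effective supplement appear inert.

Measure septum width in untagged cells with calcofluor first. Then test the construct in mutant and wild type, with and without glutathione, against their untagged counterparts. If it changes width or rescue, use phalloidin for actin instead. Because breakdown may also conceal an effect, repeat in a strain lacking a glutathione-degrading enzyme, including its untreated control. Greater rescue would support action by the whole molecule over nutrition.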